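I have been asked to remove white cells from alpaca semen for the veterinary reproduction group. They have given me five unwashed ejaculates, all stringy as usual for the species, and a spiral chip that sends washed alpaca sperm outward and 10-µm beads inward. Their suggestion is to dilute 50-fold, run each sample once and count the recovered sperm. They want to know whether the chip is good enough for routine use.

The stringiness worries me. In viscous human semen, that much dilution can still leave most leukocyte-sized beads exiting with normally focused sperm. If alpaca semen behaves similarly, a sperm count would approve a failed separation, while one bead count would condemn a usable chip.

So I need to follow several passes. I'll record thread lengths, dilute 1 mL to 50 mL and add fluorescent 10-µm beads. Keeping the flow that works for washed cells, I'll reload the outer collection and discard the inner, aiming for four passes. That leaves roughly 3 mL, which must exceed my dead volume.

I expect the first one or two to serve mainly as conditioning, perhaps by stripping out gel that occupies the inner wall. Purification should begin once imaging shows the beads back there. I'll count sperm and beads every round and multiply the individual bead retention fractions, without assuming they match.

I am borrowing from thin evidence in another species, and alpaca gel may resist this treatment. If focusing never returns, I'll try greater dilution or prewashing. My recommendation will wait for counts of actual alpaca leukocytes.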